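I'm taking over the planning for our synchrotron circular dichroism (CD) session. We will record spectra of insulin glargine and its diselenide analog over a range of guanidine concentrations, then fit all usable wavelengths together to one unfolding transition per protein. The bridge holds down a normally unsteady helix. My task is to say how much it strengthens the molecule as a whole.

The bridge acts on an unsteady helix, and helix content dominates the signal I will be fitting. For this analog, a two-state CD treatment forecasts something like fivefold slower core hydrogen exchange, but the most sheltered amide is hardly slowed. Perhaps separate helix melting inflates the fit, or perhaps partial openings let exchange bypass a real gain. A brighter beam still gives me no direct reading of core protection.

So I need NMR time as well. I'll give both proteins the same buffer, pH and temperature at both instruments and suppress dimers as far as possible. From serial TOCSY spectra in D2O, I'll fit the slowest amide decays and compute k(parent)/k(analog). That ratio goes against exp(ΔΔG/RT) from the beamline fit.

If they match within error, I'll stand by the CD gain. A much smaller ratio would show me that the methods conflict, though not why. In that case, I'll report RT times its natural logarithm next to the CD value and hold back the claim about the whole molecule.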